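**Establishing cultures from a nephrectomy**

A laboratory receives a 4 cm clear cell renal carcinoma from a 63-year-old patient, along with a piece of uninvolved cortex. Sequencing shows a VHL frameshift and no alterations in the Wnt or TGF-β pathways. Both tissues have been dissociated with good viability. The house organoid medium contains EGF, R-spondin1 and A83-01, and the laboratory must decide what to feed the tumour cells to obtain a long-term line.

A83-01 and R-spondin1 benefit normal kidney epithelium, which accompanies the tumour and can overgrow it. Renal carcinoma generally needs neither, so omit both from the first plating. Keep EGF, which most tumours require despite the EGFR ligands induced by VHL loss. Because mutations mislead here, measure dependence. Plate equal numbers of tumour and cortex cells separately in complete medium and in versions lacking one factor each. After two weeks, divide each organoid count by that tissue's complete-medium count. Choose omissions that leave the tumour near one while lowering the cortex ratio.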